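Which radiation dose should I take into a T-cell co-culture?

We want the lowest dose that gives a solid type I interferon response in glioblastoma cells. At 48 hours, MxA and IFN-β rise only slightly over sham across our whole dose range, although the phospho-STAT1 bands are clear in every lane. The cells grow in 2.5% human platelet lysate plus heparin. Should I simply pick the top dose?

Shallow curves with signal in every lane can arise when cells are making interferon before treatment begins. Human platelet lysate (hPL) can cause this in glioblastoma cells, and even 2.5% can raise phosphorylated IRF3 and STAT1. If radiation adds S to a background B, you see 1 + S/B. A tenfold higher background would make an elevenfold induction look twofold, pushing you towards a needlessly high dose. Shams in the same medium cannot tell you whether that has happened.

Settle it before choosing.

First, thaw an early vial as usual and divide it at the first passage between hPL and 10% fetal bovine serum (FBS) with no heparin. Give it two or three passages, though the recovery time is uncertain.

Second, plate unirradiated cells at the same density in hPL medium, FBS, and FBS with heparin. Collect them at 48 hours from three separate cultures.

Third, probe for phospho-STAT1, total STAT1 and a loading control, and quantify MxA and IFN-β transcripts. Calculate 2^(−ΔΔCt) with the FBS sham as the sole calibrator. This matters most, because scaling each medium to its own sham conceals a raised background.

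Fourth, require a low FBS background over successive passages, a clear phospho-STAT1 and MxA response to added interferon, and IFN-β induction by transfected poly(I:C). If the background lingers, wait longer or source cells with no hPL history.

Finally, freeze a bank, repeat the dose series in one FBS lot, and choose your dose from that curve. If the co-culture needs hPL, use early passages and confirm the result without it.

Support for this explanation is thin, and heparin may contribute. If both media prove equally quiet and respond alike, keep your medium and accept that the radiation response may really be weak.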